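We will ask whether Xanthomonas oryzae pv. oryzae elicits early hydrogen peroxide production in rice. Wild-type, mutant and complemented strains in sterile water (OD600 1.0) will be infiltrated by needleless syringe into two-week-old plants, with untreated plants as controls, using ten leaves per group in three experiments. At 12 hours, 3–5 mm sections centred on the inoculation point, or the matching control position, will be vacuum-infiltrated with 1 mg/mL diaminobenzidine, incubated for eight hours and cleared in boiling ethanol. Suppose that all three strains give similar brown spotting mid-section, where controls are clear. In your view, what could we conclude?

Diaminobenzidine forms a brown deposit wherever hydrogen peroxide and peroxidase meet, including at wounds, so the question is which injuries the controls share. Cutting and vacuum treatment apply to every section, and the clear controls show that these do not cause the spotting. Syringe infiltration applies only to inoculated leaves. Forcing liquid into a narrow rice leaf bruises and floods the tissue, which can readily produce peroxide over this period, and that injury lies exactly where the staining appears.

The similarity among strains does not help. All three might elicit the same response, or all three might simply have been delivered through the same wound. A wound response could also hide a real difference in the mutant.

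Repeat the experiment with leaves infiltrated identically with sterile water, and compare stained area or intensity blind, including tissue beyond the syringe mark. As designed, it shows only that the inoculation procedure as a whole causes local peroxide accumulation. You could not conclude that the bacteria elicit it, or that the mutated gene plays no part.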